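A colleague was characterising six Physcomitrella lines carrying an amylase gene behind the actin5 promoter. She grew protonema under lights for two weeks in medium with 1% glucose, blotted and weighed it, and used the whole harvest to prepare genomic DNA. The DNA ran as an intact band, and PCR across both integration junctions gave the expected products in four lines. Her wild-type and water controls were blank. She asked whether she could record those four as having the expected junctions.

The amount of recombinant protein in a gram of moss can collapse while the tissue goes on growing. This matters when illuminated actin5 lines are harvested for their protein, because two or three weeks with 1% glucose or sucrose can remove most of it. For that purpose, one grows the moss without sugar and tests auxin separately.

This harvest, however, went entirely into genomic DNA. Glucose does not alter where a cassette has integrated, and junction PCR works regardless of how much amylase the cells contain. There is therefore no reason to regrow the tissue or add a comparison of media.

Her routine reading is sound. The template was intact, both junctions gave bands of the predicted size, and the negative controls were clean. She should record the four lines as positive at both junctions and sequence the amplicons as usual. For the other two, she should amplify a native gene to confirm that the DNA supports PCR before scoring them as negative. Copy number will need its own assay.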